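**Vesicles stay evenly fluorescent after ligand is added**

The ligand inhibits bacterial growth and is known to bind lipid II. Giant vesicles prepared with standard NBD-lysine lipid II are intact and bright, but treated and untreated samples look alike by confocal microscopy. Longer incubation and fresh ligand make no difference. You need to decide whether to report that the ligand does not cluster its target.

The standard probe carries its dye on the pentapeptide, which some ligands use as part of their binding surface. For these, the label can cause a complete false negative. Do not dismiss this because a micelle model shows no lysine contact or the side chain remains mobile. Micelles can distort the interface, and the backbone can be bound while the side chain moves.

1. **Relocate the dye.** This matters most. Unless membrane data show an uninvolved stem, label the tail's omega end and leave the headgroup unmodified.
2. **Make the precursor.** Phosphorylate omega-azido undecaprenol, then convert it to azido-lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc.
3. **Couple and purify.** Combine 0.1 mM azido-lipid II, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave overnight at room temperature in darkness. Purify on DEAE cellulose and quantify by phosphate assay.
4. **Image again.** Electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose. Transfer them into ligand in 300 mM glucose on BSA-coated slides. Excite at 488 nm and seek patches that untreated vesicles lack.
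5. **Check any negative.** Compare label positions, and measure binding to labelled and native lipid II. Preserved binding does not guarantee preserved assembly.
6. **Confirm without dye.** Use atomic force microscopy on supported bilayers with 1 mol% native lipid II. Alternatively, measure solid-state NMR transfer between separately nitrogen-15- and carbon-13-labelled ligand at 0.5 mol% lipid II, which limits crowding. Include membranes lacking lipid II.
7. **Test physiological relevance.** Repeat in 1:1 DOPC/DOPG with and without 1 mM calcium, since pure DOPC can yield structures not seen in bacteria. Titrate to see whether assembly starts near the minimum inhibitory concentration.

Support for the position effect is qualitative and limited to one ligand, and a tail dye could disturb ligands that engage the tail, so keep steps 5 and 6. Patches alone establish neither oligomerisation nor a killing mechanism.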